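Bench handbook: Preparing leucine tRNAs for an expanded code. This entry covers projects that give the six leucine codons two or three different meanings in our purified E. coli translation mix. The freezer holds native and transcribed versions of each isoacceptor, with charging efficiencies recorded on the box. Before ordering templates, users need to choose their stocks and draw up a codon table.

A table drawn hastily from pairing rules will credit transcripts with codons that native neighbors partly take over.

1. Choose transcripts for every competing isoacceptor. Replacing only the broad wobble readers leaves stronger native tRNAs free to invade.
2. Add hyperaccurate S12 ribosomes. They exclude third-position G:A pairs, anticodon base first, but pass C:A, so step 1 remains necessary.
3. Charge each tRNA with its own leucine isotopologue. Verify equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry, because unequal inputs bias shares.
4. Run one reporter per codon (about 5 µM per tRNA, 37 °C, 30 minutes). Withhold leucine and its synthetase to stop recharging.
5. Correct natural isotope overlap within four daltons, then divide each peak by the competitors' sum to find the dominant reader.
6. Assign codons accordingly and confirm the product mass on a combined template, since clean splitting is not assured.
7. Retest with analogues at 10–15 µM per tRNA, raising losers toward 30 µM, because the attached residue affects competition.

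Evidence on hybrid sets is sparse, so assay any before use.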